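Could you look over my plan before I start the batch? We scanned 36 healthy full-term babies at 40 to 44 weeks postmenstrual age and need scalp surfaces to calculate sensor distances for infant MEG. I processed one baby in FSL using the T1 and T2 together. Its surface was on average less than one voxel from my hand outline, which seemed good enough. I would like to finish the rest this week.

Hold the batch and rerun that baby without T2. An average below one voxel can conceal patches that are a centimetre out, which would spoil nearby sensor distances. Adding T2 to Betsurf can make the 95th-percentile error two to three times larger, and full-term babies are affected as well as preterm ones.

Then make a third surface, which I expect you will keep. Threshold the T1 where w0 × w1 × (m0 − m1)² peaks, taking w0 and w1 as the dark and bright voxel fractions and m0 and m1 as their means. Fill holes in every plane and extract the single-voxel rim.

Extend your outlines to about a dozen uncropped, undistorted heads across your ages, and ask a colleague to redo two. For each surface, measure nearest distances to the outline and from it, recording the mean, 95th percentile and maximum per baby. Break near-ties in the mean by choosing the smaller tails. Finally, compare circumferences with tape readings.

The gain may differ on your scanner, and outlines drawn on T1 may flatter T1 methods.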